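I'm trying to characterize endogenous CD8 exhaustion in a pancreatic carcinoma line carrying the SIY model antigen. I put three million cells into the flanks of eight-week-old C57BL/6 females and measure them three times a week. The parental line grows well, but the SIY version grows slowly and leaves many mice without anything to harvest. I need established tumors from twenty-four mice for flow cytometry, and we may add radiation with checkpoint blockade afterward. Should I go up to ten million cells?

Stay at three million and add a single dose of CD8-depleting antibody on implantation day. The contrast with the parental line suggests that SIY-reactive T cells are attacking the young grafts, and extra tumor cells may not overcome them.

You should still have your readout. Temporary depletion can allow all the grafts to take, and CD8 cells come back in about three weeks, infiltrating heavily and expressing exhaustion markers. Persistent tumor antigen probably primes them as they return.

1. Pilot a validated depleting clone, such as 2.43, beside an isotype control. Compare establishment, growth and infiltration, since the evidence is limited to one model in one laboratory.
2. For the main cohort, prepare 4.8 mg plus excess. On day 0, give each mouse 200 µg intraperitoneally along with its subcutaneous implant. Dose all comparison groups identically, apart from undepleted controls, and never redose.
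3. Bleed around day 3 to confirm CD8 loss, and weekly thereafter. Make sure the injected antibody does not mask your staining antibody's epitope.
4. Harvest at roughly three weeks, postponing within humane limits if recovery lags.
5. Center your CD8 panel on PD-1, TIGIT, LAG-3 and CD39, with SIY multimer, Ki67, CD44 and CD62L. Expect mainly CD44-positive cells lacking CD62L. Include CD4 and Foxp3, as perhaps a quarter of the CD4 infiltrate may be regulatory.
6. Report take rate, CD8 cells per gram and SIY-stimulated interferon gamma, because marker-positive cells may remain functional.
7. When you add therapy, give the same regimen to undepleted animals. Compare responses, and stain SIY-specific CD8 cells from both groups for the residency marker CD103.

That last step matters even when counts look normal. Briefly suppressing the response to implantation can stop radiation plus anti-CTLA4 from curing tumors later. The combination has not been tested starting three weeks after anti-CD8, so your controls must settle that risk.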